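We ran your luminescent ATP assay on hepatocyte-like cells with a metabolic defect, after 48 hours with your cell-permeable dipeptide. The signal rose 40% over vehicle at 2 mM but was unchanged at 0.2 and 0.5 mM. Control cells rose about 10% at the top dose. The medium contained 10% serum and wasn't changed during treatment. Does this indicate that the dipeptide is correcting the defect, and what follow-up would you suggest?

Not yet. The larger rise in defective cells is encouraging, but an effect only at 2 mM could reflect extra fuel or more cells. Serum peptidases may also be releasing the constituent amino acids.

1. Repeat at 0.5, 1, 2 and 4 mM in three independent experiments, normalising ATP to cell counts in parallel wells.
2. Compare equimolar free amino acids and an unrelated dipeptide, matching pH. Equal benefit would suggest a nutritional effect.
3. Refresh treatment daily and try a six-hour, low-serum exposure, since degradation could hide activity at lower doses.
4. Add dipeptide to ATP standards to check for assay interference.
5. Measure the affected pathway directly, through its accumulated substrate, product or flux. Movement towards control values, alongside higher ATP per cell, would be good evidence of correction.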